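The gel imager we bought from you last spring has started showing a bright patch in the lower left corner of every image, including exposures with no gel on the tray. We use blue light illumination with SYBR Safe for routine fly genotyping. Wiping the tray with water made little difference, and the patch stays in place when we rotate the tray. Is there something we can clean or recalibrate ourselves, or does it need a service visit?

There is a good chance you can fix this yourselves. Since the patch doesn't move with the tray, the likeliest cause is dried stain or fluorescent lint on the illuminator surface beneath it. A light leak comes next, followed by a filter, calibration or camera fault.

Remove the tray and take two images at the same manual exposure, one with the blue light on and one with all illumination off. If the patch needs the blue light, start at step 1. If it appears in both, go to step 3.

1. Look at the lit surface through an amber viewing screen, if your model allows it, to locate any glowing residue. Then unplug the unit and, wearing gloves, clean with dilute mild detergent followed by distilled water on lint-free wipes. Use 70% ethanol only if the manual permits, since it can craze acrylic. Clean the corners and edges too, as the image may be flipped relative to the tray.
2. If the patch remains, check that the amber emission filter and any removable diffuser are properly seated. Clean accessible optics with a blower and lens tissue.
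3. Repeat the dark exposure with the room lights off and the imager briefly covered with a dark cloth. If the patch disappears, light is getting in, so check the door seal and latch.
4. If it persists, turn off flat-field and dark-frame correction where the software allows. If that removes it, redo those calibrations with everything clean, because calibrating a dirty unit builds the mark into later images.

A patch that survives all this, or a damaged seal, filter or diffuser, needs service. Please leave the housing closed and send us the serial number, purchase date, both test images and their exposure settings, so that warranty cover can be checked.

Meanwhile, you can keep genotyping by placing gels away from that corner and setting the exposure manually, as the patch can mislead auto-exposure.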